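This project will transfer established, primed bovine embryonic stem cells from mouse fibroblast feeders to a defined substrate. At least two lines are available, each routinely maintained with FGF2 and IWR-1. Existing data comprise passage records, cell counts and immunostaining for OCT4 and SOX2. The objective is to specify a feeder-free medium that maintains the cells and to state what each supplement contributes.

**Rationale.** Success with the full recipe would not show that every ingredient is needed. IWR-1 is necessary on feeders, but probably because they supply WNT, so its retest takes priority.

**Step 1: Establish the reference.** We will adapt cells to vitronectin in N2B27 with 1% low-fatty-acid bovine serum albumin, 20 ng/mL FGF2, 20 ng/mL Activin A and 2.5 µM IWR-1. Cultures will be split 1:5 to 1:10 every three to four days, with 10 µM Y-27632 at seeding. Monolayer growth alone will not count as differentiation.

**Step 2: Cross withdrawal with WNT activation.** Every line will spend four to five passages in each condition below before growth and staining are compared.

| Condition | Expected OCT4 and SOX2 |
|---|---|
| IWR-1 alone | Retained |
| Neither compound | Retained |
| 3 µM CHIR99021 alone | Lost |
| Both compounds | Retained |
| Feeder control without IWR-1 | Lost |

**Step 3: Interpret.** This pattern would mean that the cells still respond to WNT and IWR-1 still protects them, but the basal culture supplies too little WNT to matter. Findings across laboratories are inconsistent, so each line will be judged separately. Marker loss with neither compound will prompt us to retain IWR-1 and check for residual feeders or endogenous WNT activity.

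**Step 4: Remove growth factors individually.** We expect death after about two passages without FGF2 and differentiation without Activin A. TGFβ1 at 3 ng/mL is not an adequate replacement for Activin A.

**Step 5: Examine the cause.** Feeder WNT is inferred, and the transfer also changes the substrate and adds Activin A. We will match Activin A across conditions and test feeder-conditioned medium with and without IWR-1.

**Step 6: Limit the conclusion.** Support for omission is only short-term. Permanent removal will require stability beyond 30 passages, a normal karyotype and differentiation capacity without IWR-1. Derivation and feeder cultures will continue to receive it.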